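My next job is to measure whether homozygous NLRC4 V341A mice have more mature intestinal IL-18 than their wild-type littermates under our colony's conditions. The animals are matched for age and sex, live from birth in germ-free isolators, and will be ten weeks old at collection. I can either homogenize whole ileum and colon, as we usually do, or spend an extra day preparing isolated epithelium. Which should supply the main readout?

Baseline IL-18 in the wild-type mouse intestine depends on the microbiota. That is why I would hesitate over a flat whole-tissue result from a colonized room. With this allele, mutants and littermates can look alike there, although the mutation can raise mature IL-18 without microbes.

These animals, however, are germ-free from birth. There is no microbially induced background to worry about, so I expect very little IL-18 in the wild types, and ordinary homogenates are well suited to showing an excess. Isolated epithelium may show only precursor, which would make it a poorer choice for a question about the mature form.

I'll take the same segments from every mouse, weigh them, and measure mature IL-18 by immunoassay per unit of tissue weight. A blot with one mouse per lane will confirm cleavage. My report will state the housing, since the result won't establish what happens in colonized intestine. Nobody is asking that here, so I need no additional cohort. I'll use whole ileum and colon as usual.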